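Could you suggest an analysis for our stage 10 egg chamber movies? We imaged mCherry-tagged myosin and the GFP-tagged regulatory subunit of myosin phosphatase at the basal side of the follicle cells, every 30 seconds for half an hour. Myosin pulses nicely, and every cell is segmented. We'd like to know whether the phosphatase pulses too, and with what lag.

Measure where myosin accumulates. The phosphatase moves there from the surrounding basal surface, so averaging most of a cell cancels the signal, even with junctions trimmed.

Align each cell on its centroid. Using only time-averaged myosin, fit a small square inside the brightest medial patch's half-maximum contour, and hold it there. Collect bleach-corrected means for both the square and the whole cell. Oscillation confined to the square points to redistribution. Your lag is the τ maximizing corr[myosin(t), phosphatase(t + τ)] locally, with positive values meaning phosphatase trails. No best size is established, so try several and keep the smallest giving a stable lag.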